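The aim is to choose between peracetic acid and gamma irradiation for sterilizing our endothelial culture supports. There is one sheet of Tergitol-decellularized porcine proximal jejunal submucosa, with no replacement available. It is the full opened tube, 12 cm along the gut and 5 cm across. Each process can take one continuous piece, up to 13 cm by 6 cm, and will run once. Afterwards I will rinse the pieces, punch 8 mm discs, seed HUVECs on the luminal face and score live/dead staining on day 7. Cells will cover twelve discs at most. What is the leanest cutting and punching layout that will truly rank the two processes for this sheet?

Each process gets one piece, so any difference already present between the pieces will look like an effect of sterilization. The first thing to work out is therefore the direction in which the tissue varies most. The intestine changes along its length, but mostly over metres, and 12 cm of proximal jejunum is a short stretch. Your 5 cm width, however, goes all the way around the tube. It includes the mesenteric side, where vessels enter, and the opposite side, where lymphoid patches tend to lie. Cells may attach differently to these regions.

Two long strips would fit the processes, but each would carry a different half of the circumference. They would be mirror images only if the tube had been opened in just the right place. A crosswise cut gives both pieces the whole circumference wherever it was opened. Punching close to that cut also keeps the compared discs within about 2 cm of each other, making any lengthwise trend negligible.

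Next comes the number of discs. Six 8 mm discs would use 48 of the 50 mm, leaving no practical margin. Four fit comfortably, sample each quarter of the circumference and show whether a difference repeats. Extra discs would still come from the same two runs, which is acceptable because you only want a ranking for this sheet. An unsterilized piece would not help that ranking. Leftover peracetic acid could harm cells, but your planned rinse addresses it. Losing track of orientation is easier, because wet pieces look much alike on both faces.

Cut across the gut to make two 6 by 5 cm pieces, notching each asymmetrically to identify the luminal face and shared edge. After processing and rinsing, punch four discs per piece, centered 1 cm from that edge and directly opposite their partners. Compare the eight discs as four pairs. I am fairly confident that a consistent winner is real for this sheet, while mixed results mean no clear difference.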